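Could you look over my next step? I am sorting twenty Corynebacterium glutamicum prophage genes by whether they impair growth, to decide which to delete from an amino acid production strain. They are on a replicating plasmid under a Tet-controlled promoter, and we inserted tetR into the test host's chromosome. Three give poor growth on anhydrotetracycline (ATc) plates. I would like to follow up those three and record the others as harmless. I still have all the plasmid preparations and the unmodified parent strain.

Thaw that parent before you clear the other seventeen. TetR can go on limiting expression in the presence of ATc, leaving an inhibitory protein below the level at which it does harm. Adding inducer or weakening the repressor may still leave it short. Your parent has no TetR, so failure to establish a plasmid there is a more sensitive sign of inhibition.

1. Transform one batch of the parent with equal amounts of all twenty plasmids. Run empty vector, a known inhibitor and a no-DNA sample too.
2. Put the same preparations into the tetR strain without ATc. Ordinary yields there exclude bad DNA.
3. Count dilutions on selective plates. Within each host, calculate (construct colonies per microgram) / (empty vector colonies per microgram). Repeat with fresh cells.
4. Provisionally score ratios under 0.01 as positive. Look for losses of around a thousandfold, as a tenfold loss can occur without inhibition. These guides rest on limited mycobacterial evidence, so let your own controls and replicate spread set the final boundary, and retest anything near it.
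5. Spot tenfold dilutions of the tetR transformants on 0 to 50 ng/mL ATc, with doses in between to rank strength, checking that this range suits your host. Read any broth cultures within hours, before plasmid mutants can overgrow them.
6. Accept a gene as inhibitory when either assay repeatedly says so, noting any that need the parent to reveal them. Record "non-inhibitory at the expression achieved" only when induction has no effect and the parent both transforms and grows normally.
7. Sequence the promoter and insert from parent transformants of each negative, in case you recovered broken copies. Where a deletion decision matters, compare tagged protein with a known inhibitor by Western blot. Protein can be scarce even with transcript present and TetR absent.

An empty plate will not tell you whether the gene kills cells or merely stops them dividing.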